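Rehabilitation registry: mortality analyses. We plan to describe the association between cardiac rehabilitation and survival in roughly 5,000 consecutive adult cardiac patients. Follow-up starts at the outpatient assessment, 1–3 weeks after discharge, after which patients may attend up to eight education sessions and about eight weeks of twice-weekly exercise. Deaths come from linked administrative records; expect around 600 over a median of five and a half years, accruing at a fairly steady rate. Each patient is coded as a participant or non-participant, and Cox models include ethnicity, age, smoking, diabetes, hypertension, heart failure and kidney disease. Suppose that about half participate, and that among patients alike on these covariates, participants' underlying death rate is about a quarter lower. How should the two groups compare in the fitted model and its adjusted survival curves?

We start the clock at assessment but define participation afterwards, so someone who dies before attending automatically becomes a non-participant. That gives participants some guaranteed survival time, and we need to see how much it matters.

Six hundred deaths at a steady rate over five and a half years is roughly nine a month, or eighteen during the programme's two months. With a true hazard ratio of 0.75, we would expect about 257 deaths among participants and 343 among non-participants overall, with about eight of the early deaths belonging to would-be participants. Even if we move all eight across, the ratio falls only to about 0.71. If one session counts as participation, the shift is smaller still. A large distortion would need deaths concentrated early or long waits to start, and neither is described here.

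We should therefore see an adjusted hazard ratio near 0.75, perhaps slightly lower, with a rough 95% interval of 0.63 to 0.88. The adjusted curves should separate gradually, reaching roughly 90% survival for participants and 86% for non-participants at five and a half years. Time-updating participation would remove the small bias and should leave much the same association, which does not by itself establish that rehabilitation causes the benefit.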